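When a shortened enzyme stays inactive after mixing with its partner, the quick verdict is that the deleted region performs an essential catalytic job. Yet the same truncation can work when both proteins are made together, probably because the partner prevents clumping. A component prepared without its normal support can understate what it does when supported.

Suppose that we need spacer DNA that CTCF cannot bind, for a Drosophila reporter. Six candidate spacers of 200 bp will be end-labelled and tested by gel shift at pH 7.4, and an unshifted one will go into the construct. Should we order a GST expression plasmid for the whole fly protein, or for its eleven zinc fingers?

Like the enzyme made alone, the fingers lack their usual neighbours, and may fold poorly or lose contacts. A spacer could pass as inert and then bind CTCF in the fly. The missing support here is the protein's own sequence, so there is no partner to co-express. The isolated fingers miss genuine sites, and a blank with them cannot clear a spacer.

1. Order full-length GST-CTCF, which E. coli produces in active form.
2. Verify that the purified fusion is intact, at about 120 kDa.
3. Titrate it against each spacer, starting with 0.2 µg, alongside a known site, an unrelated probe and GST alone.
4. Choose a spacer only if it remains unshifted throughout a series that shifts the known site.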